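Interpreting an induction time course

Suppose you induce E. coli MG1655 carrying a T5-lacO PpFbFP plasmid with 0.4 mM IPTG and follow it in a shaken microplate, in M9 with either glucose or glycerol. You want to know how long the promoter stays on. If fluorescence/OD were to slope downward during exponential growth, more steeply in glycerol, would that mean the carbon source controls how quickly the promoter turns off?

That pattern is expected from PpFbFP and does not show promoter shutdown. Both PpFbFP and EcFbFP give declining ratios in this system, more so in glycerol, while YFP stays nearly constant. Swap the reporter for iLOV, which removes the decline on either carbon source. Repeat the run on one well-aerated plate, adding nonexpressing cells and a YFP or GFP control with the same promoter, vector and host. Subtract background fluorescence/OD in each channel and compare the exponential-phase curves. Attribute a trend to the promoter if both reporters show it, and measure mRNA if they conflict.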